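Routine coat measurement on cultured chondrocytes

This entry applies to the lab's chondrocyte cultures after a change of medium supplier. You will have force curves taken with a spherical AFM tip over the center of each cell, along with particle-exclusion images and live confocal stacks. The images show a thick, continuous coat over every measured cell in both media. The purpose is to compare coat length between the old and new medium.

1. Treat the curves as one population per medium. Sorting is needed when bare patches, as on excised vessels, produce false short brush lengths, but these cells are fully coated.
2. Fit the Hertz model near maximum load, because cell deformation must be accounted for when calculating separation.
3. Fit force against separation with the brush model and retain every sound fit, since each describes a real coat.
4. Average log lengths within each culture and compare media across cultures, because repeated presses are not independent replicates.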